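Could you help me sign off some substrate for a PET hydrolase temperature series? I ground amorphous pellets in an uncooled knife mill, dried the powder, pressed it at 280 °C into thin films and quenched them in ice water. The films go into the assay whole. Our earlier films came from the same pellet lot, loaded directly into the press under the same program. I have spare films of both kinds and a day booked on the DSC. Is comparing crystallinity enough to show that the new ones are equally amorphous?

Yes, the ordinary crystallinity comparison suits these films.

It can mislead when PET goes straight from a mill into an assay. Grinding can turn mobile amorphous material into a rigid amorphous form that resists enzymes without registering as crystals. For such powders, you would also compare the height of the heat-capacity step at the glass transition.

Your powder, however, was pressed at 280 °C, above PET's melting range. Melting erased any rigid structure left by the mill. The films owe their present structure to the quench, and the usual risk there is crystallization from slow cooling, which your planned test detects.

1. Blot the films and dry them at room temperature, so that drying does not anneal them.

2. Cut three 5–10 mg samples from each batch. Include centers and edges, since they may have cooled at different rates, and lay each piece flat in its pan.

3. Scan from 0 to 300 °C at 10 °C/min on a calibrated instrument. Use the first heating, because a second would reflect cooling inside the DSC.

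4. Integrate the cold-crystallization peak, ΔHcc, and the melting peak, ΔHm, choosing baselines the same way for both batches.

5. Calculate Xc = (ΔHm − |ΔHcc|)/(140 J/g). The subtraction removes crystals that grew during the scan itself.

6. Compare the batch means. Agreement within three percentage points is a reasonable starting tolerance, although it is unvalidated and should be refined from your replicate scatter.

If the batches agree, accept the new films and begin the temperature series. If the new ones are more crystalline, press them again, get them into the ice water faster, and repeat the measurement.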